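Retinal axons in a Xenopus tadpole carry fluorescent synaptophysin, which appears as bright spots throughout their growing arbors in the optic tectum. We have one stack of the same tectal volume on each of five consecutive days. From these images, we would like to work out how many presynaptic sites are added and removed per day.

Suppose B puncta truly appear between sessions and L disappear, so that N₂ = N₁ + B − L. Developing puncta can also travel within minutes. Let M survivors end up beyond the matching radius. Each leaves an empty position and occupies a new one, so, ignoring chance matches:

Apparent gains = B + M.

Apparent losses = L + M.

Two observations cannot determine three unknowns. Discarding small puncta does not eliminate M, because large ones travel too, and unseen splits and mergers further confuse identity. If M shrinks with age, turnover will seem to fall even when B and L are constant.

Subtraction, however, cancels M and leaves N₂ − N₁. Daily stacks therefore yield net change, provided detection is stable and traffic across the boundary balances. Calculate D = N/volume, then 100 × (D₂ − D₁)/D₁.

Preserving identity requires a shorter interval, so track individuals in stacks taken 30 seconds apart for up to half an hour. The evidence for this approach comes from mouse cortex, and those movies will test how much it matters in tadpoles.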